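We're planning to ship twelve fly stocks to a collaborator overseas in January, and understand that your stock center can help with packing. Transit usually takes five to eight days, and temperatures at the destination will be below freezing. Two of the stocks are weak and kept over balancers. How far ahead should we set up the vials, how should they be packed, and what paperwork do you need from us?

Set up fresh vials about five days before shipping so they travel with young larvae. Start expanding the two weak stocks four weeks ahead, and give their shipping vials a week.

- Prepare two vials per stock and four per weak stock, on firm food, checking balancer markers and for mites. Keep backups until your collaborator's cultures are established.
- Tape in the plugs and cushion the vials in a thick polystyrene box with room temperature gel packs. Avoid heat packs, which can overheat flies.
- Send us the genotypes, transgenic status, recipient's address and phone number, courier account, and any required import permit or transfer agreement. Customs also needs an invoice declaring live research Drosophila melanogaster.

Have your collaborator check permits now, as they can take weeks. Ship on a Monday by express courier, postponing during severe cold.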